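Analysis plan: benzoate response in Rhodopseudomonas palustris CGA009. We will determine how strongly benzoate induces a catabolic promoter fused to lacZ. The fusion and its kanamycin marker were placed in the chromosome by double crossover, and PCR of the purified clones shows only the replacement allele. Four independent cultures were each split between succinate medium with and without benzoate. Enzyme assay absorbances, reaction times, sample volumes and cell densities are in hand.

Calculate Miller units and divide each benzoate value by its paired control. Report the geometric mean ratio with a 95% confidence interval computed on the log scale.

Marker choice becomes a concern when CGA009 must retain an introduced replicating plasmid. Kanamycin can leave pBBR1-lacZ or RSF1010 constructs below one copy per chromosome, which justifies gentamicin and copy-number checks for such work. This fusion is chromosomal and fully segregated, so every daughter cell inherits it. We will therefore keep the existing strain and interpret the ratios as induction.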